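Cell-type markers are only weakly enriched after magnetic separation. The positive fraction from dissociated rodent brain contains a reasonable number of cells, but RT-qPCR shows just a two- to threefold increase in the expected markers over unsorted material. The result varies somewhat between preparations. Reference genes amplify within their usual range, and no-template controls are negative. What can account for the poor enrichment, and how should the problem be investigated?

The likeliest cause is carryover of myelin, dead cells and clumps, although the fraction may also be purer than the qPCR suggests. I'd check these in order.

1. Debris and dead cells stick to beads and columns, which would also explain the variability. Add DNase during dissociation, remove myelin with 30% Percoll or debris removal solution, strain before loading and use a second column.
2. The comparison may have a low ceiling. Dissociation kills many neurons, so if your target already supplies a third of the input RNA, threefold is the maximum possible enrichment.
3. Binding or washing may be nonspecific or inadequate. Block Fc receptors, label at 4°C for the recommended time, stay within column capacity and wash three times.
4. Digestion may have damaged the epitope, or the antibody may not suit your species. Check compatibility, and shorten the digestion or change enzyme.

The quickest test is flow cytometry on input, flow-through and eluate, using a viability dye and an independent target marker. A dead or mixed eluate points to carryover or unwanted binding, while many target cells in the flow-through indicate poor labelling or overloading. Also measure off-target transcripts, choosing among Snap25, Mbp, Aldh1l1 and Cx3cr1. If those are strongly depleted and purity is around 90%, the separation is working.

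If purity stays poor, deplete the main contaminant first or switch to FACS. For example, oligodendroglia can co-purify with ACSA-2-selected astrocytes from juvenile mice, and anti-O4 beads remove most of them.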